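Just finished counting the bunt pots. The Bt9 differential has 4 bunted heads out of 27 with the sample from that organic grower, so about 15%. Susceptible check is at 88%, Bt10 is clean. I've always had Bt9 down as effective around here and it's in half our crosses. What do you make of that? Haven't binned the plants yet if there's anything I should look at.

It could be Bt9 virulence, but I wouldn't change the crosses yet. The 10% cutoff is for field trials, and some genes that hold outdoors exceed it in pots, possibly because long vernalisation favours the fungus. Normal checks won't reveal that. Four heads could also be just one or two plants. Before binning them:

1. Trace the bunted heads to their plants and recount per plant. Several infected plants across pots would be more convincing.
2. Compare their awns, height and chaff with the healthy ones, and freeze leaf samples for genotyping. A stray susceptible seed could explain this.
3. Save those heads separately, dry and labelled.

Then retest in the field, sowing in autumn at 5 to 10 °C soil temperature. Use two blocks of about 140 verified Bt9 plants each per spore source (those heads, the grower's sample and your usual inoculum), alongside the susceptible check and your main Bt9 parents. With the check above 50%, repeatedly exceeding 10% there means real virulence. Otherwise keep Bt9, ideally stacked with another gene. Meanwhile, ask which variety the grower's sample came from.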